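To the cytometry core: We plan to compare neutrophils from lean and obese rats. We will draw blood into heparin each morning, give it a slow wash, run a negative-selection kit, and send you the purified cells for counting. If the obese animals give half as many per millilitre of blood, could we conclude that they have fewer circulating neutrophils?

Reply: You would be describing whole blood from what survives a cleanup. Such steps can remove part of the thing being measured, and need not remove the same share in every group. Soil scientists meet this when rinsing salt from mineral fractions: carbon washes out too, more from some soils than from others.

In your case, the vulnerable share may be neutrophils with platelets attached. If obesity makes these more common, a difference in recovery could pass for a difference in circulation. In mice, bound platelets are frequent and reduce recovery, probably because the aggregates are removed during selection. Slow washing leaves them attached, whereas depleting platelets before bleeding appears to raise yield two- to threefold. That estimate is rough, and in rats I can only suspect the problem.

Please send an unprocessed aliquot from every animal, since its absolute neutrophil count will answer your question. We will also stain for platelet-bearing neutrophils before and after selection. If they disappear and you need more purified cells, pilot a rat-validated platelet-depleting antibody in separate, ethically approved donors. Require a platelet fall above 90%, and better recovery than in isotype controls without neutrophil activation.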